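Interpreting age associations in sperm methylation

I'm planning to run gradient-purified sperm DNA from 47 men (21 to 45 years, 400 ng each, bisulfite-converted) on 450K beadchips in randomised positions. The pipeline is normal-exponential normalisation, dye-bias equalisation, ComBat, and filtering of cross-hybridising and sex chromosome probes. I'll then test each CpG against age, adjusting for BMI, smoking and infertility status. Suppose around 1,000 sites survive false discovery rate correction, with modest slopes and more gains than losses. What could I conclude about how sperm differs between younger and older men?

Your input is ample: 400 ng is roughly 120,000 haploid genomes. Even if conversion destroyed 90%, sampling error at a half-methylated site would be about half a percentage point, below typical array noise of roughly one to three points. By comparison, an illustrative slope of 0.2 points per year gives about five points across your age range. With 47 men, 1,000 discoveries at 5% FDR implies a threshold near p = 0.0001 and correlations of roughly 0.55 or more, with around 50 false positives expected.

Could the array manufacture that pattern? Dye bias, background and chip effects can be as large as modest biological differences, but they would have to track age. Randomisation makes that unlikely, and your processing reduces them further. SNPs under probes may explain occasional hits, but genotype should not follow age across hundreds of loci. Signal compression near zero and one mainly shrinks slopes. Because many sperm CpGs sit at those limits, it can also affect which gains and losses are detectable, so their ratio describes the sites assayed.

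Residual somatic DNA is the other candidate. One diploid cell per hundred sperm contributes about 2% of the DNA, shifting even the most divergent sites by at most two points. Explaining a five-point change would require contamination to rise with age by at least a few cells per hundred, which is unlikely after a good gradient. Near-zero values at maternally methylated imprints would confirm this from your existing data.

You could reasonably conclude that age is associated with modest methylation differences at about 0.2% of assayed CpGs, more often gains than losses, after accounting for your covariates. Since each sperm carries one copy of each site, a gain means that a slightly larger fraction of sperm is methylated there in older men. This is a cross-sectional finding for ages 21 to 45, and does not itself establish change within individuals or effects on fertility or offspring.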